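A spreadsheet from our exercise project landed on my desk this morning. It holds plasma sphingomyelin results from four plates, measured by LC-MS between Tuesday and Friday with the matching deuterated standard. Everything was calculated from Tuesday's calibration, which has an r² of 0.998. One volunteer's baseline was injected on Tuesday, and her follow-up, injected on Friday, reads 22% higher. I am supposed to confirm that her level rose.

I cannot confirm it yet. Sphingolipid calibration slopes can wander despite a co-eluting labelled analogue, and r² says nothing about that. A slope about 22% steeper by Friday would explain everything.

I will look for standards on each plate, fit each series separately with 1/concentration weighting, and recalculate from the acceptable curve nearest each injection. For analyte-free calibrators, that means (area ratio − intercept)/slope. Pooled controls must then be level and precise enough to resolve 22%. Without that evidence, I will rerun both samples in alternating replicates beside a fresh curve.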